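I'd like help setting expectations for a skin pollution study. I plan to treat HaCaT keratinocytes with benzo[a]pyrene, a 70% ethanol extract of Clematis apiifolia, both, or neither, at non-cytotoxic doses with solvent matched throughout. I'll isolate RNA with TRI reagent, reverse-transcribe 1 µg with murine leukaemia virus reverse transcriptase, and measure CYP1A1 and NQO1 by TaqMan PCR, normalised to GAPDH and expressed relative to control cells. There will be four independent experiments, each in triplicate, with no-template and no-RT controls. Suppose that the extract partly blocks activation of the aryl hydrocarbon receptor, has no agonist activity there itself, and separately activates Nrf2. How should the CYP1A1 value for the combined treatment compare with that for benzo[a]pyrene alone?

Let's follow the signal. Benzo[a]pyrene enters the cell and activates the aryl hydrocarbon receptor, which drives CYP1A1 transcription. With the receptor partly blocked and no agonism from the extract, we get fewer transcripts.

Could the compound's fate reverse that? Less CYP1A1 means slower clearance of benzo[a]pyrene, which might prolong induction and narrow the gap late on. To reverse it, though, the inducer would have to be largely exhausted in the cells without extract, which is unlikely during the main induction period. Nrf2 chiefly promotes disposal of downstream metabolites, so we have little reason to expect it to restore CYP1A1 transcription.

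Next we extract and reverse-transcribe the RNA, where losses should be similar across groups, and divide by GAPDH. Could that denominator move? To hide a true halving of CYP1A1, the extract would also have to halve GAPDH. That is unlikely at non-cytotoxic doses, and with a fixed 1 µg input we would see it as roughly a one-cycle delay.

We should therefore expect CYP1A1 to be lower with the combination than with benzo[a]pyrene alone, but still above control because blockade is partial. NQO1 may stay high or rise through Nrf2, which fits that reading.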